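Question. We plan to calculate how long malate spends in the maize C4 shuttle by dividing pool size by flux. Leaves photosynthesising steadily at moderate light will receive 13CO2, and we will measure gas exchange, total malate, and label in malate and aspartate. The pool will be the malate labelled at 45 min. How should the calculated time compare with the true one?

Model answer. A cumulative total is being assigned to one process, so any side process will swell it. Likewise, cofactor breakdown overstates the enzyme Sirt4's output when a peptide triggers breakdown without being converted.

Here the total probably includes slowly labelled malate outside the shuttle, so the time may come out too long, perhaps twofold or more. Findings vary between laboratories, and the error could be small.

Treat the plateau as an upper bound and test it against samples quenched at 0, 5, 10 and 20 s. Across those individual samples, regress percent unlabelled malate on percent unlabelled aspartate, a compound that is almost wholly photosynthetic. Take 100 minus the intercept as the active percentage, apply it to total malate, and compare the two residence times.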